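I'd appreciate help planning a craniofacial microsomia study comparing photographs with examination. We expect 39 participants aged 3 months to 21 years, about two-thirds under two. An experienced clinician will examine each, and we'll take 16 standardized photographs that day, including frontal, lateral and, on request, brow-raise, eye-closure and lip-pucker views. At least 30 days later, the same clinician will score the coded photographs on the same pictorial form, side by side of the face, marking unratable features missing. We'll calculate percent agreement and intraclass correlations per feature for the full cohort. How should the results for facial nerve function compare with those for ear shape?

A photograph records ear shape without the child's cooperation, but it records facial nerve function only if the right movement is captured. In person, a clinician can watch an infant cry, smile and blink. Your still views depend on following instructions, which most children under two cannot do.

That affects about 26 of your 39 participants, so ear shape should be nearly always ratable with good agreement, while nerve ratings will often be missing and less reliable. Weakness may also be scored as normal on a resting face. The pooled figures could conceal this: dropping unratable sides leaves a result based largely on about 13 older participants, and numerous normal sides can keep percent agreement high even when palsies are missed. With few affected sides, the intraclass correlation will be unstable.

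Report ratability and agreement separately for younger and older children, including how many examination-detected palsies the photographs identify. Require raters to mark a movement unratable unless it was captured, and add short videos of spontaneous expression if you need nerve scores in infants.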